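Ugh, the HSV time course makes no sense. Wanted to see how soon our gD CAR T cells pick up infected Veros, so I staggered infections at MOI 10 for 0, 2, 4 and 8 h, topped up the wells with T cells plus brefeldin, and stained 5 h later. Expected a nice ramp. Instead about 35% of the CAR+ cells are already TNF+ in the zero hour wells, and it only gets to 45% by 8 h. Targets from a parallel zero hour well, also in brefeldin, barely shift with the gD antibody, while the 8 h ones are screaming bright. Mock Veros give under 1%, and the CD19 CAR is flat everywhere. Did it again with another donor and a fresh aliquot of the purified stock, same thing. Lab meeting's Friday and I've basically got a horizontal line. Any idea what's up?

Your CAR is probably seeing gD from the inoculum. Topping up leaves free virions in the wells, which may trigger it directly. At MOI 10, incoming virions can also coat the cells while barely staining, and brefeldin blocks neither route.

Before Friday, I'd run these together:

- Give both CARs the same amount of purified virus without Veros. TNF from only the gD CAR indicates virion recognition.
- Adsorb for an hour, rinse for a minute with pH 3 citrate, and wash well. This inactivates external virus, though some gD will remain.
- Compare MOI 1 with 10 to reduce input antigen.
- Include matched UV-inactivated virus at each time. An equal zero hour response implicates input gD, and the later gap between live and UV reflects new synthesis, including progeny virions.

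Your 45% may also be near the responder ceiling, so even bright targets add little. Present the line as a response to gD on virions, cells or both. Timing infected-cell recognition needs specific lysis alongside your surface staining.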